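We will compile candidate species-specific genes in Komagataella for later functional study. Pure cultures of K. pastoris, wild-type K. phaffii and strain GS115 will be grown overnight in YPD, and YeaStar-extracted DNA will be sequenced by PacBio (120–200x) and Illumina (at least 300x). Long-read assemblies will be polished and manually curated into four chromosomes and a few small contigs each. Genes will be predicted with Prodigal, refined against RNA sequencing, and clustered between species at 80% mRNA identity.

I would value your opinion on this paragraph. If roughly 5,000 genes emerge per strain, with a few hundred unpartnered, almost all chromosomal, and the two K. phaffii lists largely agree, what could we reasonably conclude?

You could reasonably conclude that the two species share the great majority of their genes, and that you have a credible list of a few hundred candidates that are either absent from the other species or substantially diverged. That is a suitable starting point for functional study.

About 5,000 genes is the expected complement for Komagataella, which suggests that the assemblies and annotations are broadly complete. Prodigal was designed for prokaryotes and does not model introns, but most genes in these compact genomes lack them, and the RNA sequencing helps correct those that have them.

Foreign DNA is a natural thought whenever genes turn up in only one species, but it is not a plausible explanation for this list. The cultures are pure, and stray DNA would normally assemble into separate contigs with atypical coverage. Almost all your candidates lie within curated chromosomes supported by long reads at 120–200x. For these to be contaminants, foreign sequence would have to be joined to yeast sequence despite the many reads spanning each site. In K. phaffii, much the same errors would also have to occur in two separate assemblies. Any doubt about the few genes on small contigs leaves the overall result intact.

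Agreement between wild-type K. phaffii and GS115 shows that the list is reproducible. Because GS115 is a laboratory derivative and K. pastoris is represented once, the conclusion applies to the lineages sampled.

The paragraph should define an unpartnered gene as one with no annotated counterpart at 80% mRNA identity. That includes rapidly evolving orthologues as well as true gains and losses, so your word "candidate" is well chosen. When selecting genes for experiments, I would start with those that are clearly expressed and lack a protein-level match at the corresponding position in the other species.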